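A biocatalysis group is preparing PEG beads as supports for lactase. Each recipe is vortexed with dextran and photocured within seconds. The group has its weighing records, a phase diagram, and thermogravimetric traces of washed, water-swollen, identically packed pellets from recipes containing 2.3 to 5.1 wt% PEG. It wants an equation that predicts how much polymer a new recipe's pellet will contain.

Follow the material from tube to balance.

At equilibrium, droplets would have the tie-line's PEG-rich concentration, Pt. Changing overall PEG, P, along that line would alter only their total volume, making Pt the natural predictor.

Vortexing, however, apparently pulls the phases partway toward their common average, which is P. Immediate curing fixes the network before they recover. Swelling and water between beads then dilute it, giving the measured fraction:

w = (mass lost at about 350–425 °C)/(wet pellet mass).

Over a narrow range, approximate this as w ≈ a + bP + cPt. With immediate curing, the endpoint contributes little, leaving:

w ≈ a + bP.

Retain the intercept, because doubling P less than doubles w. Fit the pellets, then interpolate using P = (target w − a)/b. The coefficients hold for one timing only, since prolonged standing before exposure raises w. Predicting stiffness would also require the phase volume ratio.

The blending is inferred, and support for it is narrow. Test the dropped term by preparing equal P on two tie-lines, which should give similar pellets.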